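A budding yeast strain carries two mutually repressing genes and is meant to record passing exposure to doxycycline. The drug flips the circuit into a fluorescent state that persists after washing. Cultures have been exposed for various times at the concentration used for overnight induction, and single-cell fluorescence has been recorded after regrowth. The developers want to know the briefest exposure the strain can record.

A cell remembers once the opposing repressor has accumulated enough to hold the new state. As a simple model, let it form at rate a(c), where c is inducer concentration, and disappear with rate constant k. Starting from zero, its level is x(t) = (a(c)/k)(1 − exp(−kt)). It reaches the tipping level X at

t = −ln(1 − kX/a(c))/k.

When a(c) barely exceeds kX, overnight induction succeeds but switching is slow. Raising a(c) can shorten it severalfold. The existing series therefore gives a minimum for one concentration only. This model is illustrative, so measure the dependence in your yeast.

Cross 1, 2.5, 5 and 10 times the overnight dose with 15, 30 and 60 minutes and a duration known to work, checking growth throughout. Wash twice and regrow for several doublings, alongside a pulsed control without feedback, which should end up off. At each dose, find the shortest pulse that switches enough cells. Extend the range until gains stop or toxicity appears. Report dose, duration, switched fraction and time since washout together.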